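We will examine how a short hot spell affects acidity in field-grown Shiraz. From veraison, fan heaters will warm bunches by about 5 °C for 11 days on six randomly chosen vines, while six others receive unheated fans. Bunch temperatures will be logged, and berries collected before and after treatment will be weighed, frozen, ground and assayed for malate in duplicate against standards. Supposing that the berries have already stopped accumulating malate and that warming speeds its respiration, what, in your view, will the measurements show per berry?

Malate per berry should fall in both groups over the 11 days, and fall further in the heated bunches. Starting values should be similar apart from vine-to-vine variation, with the heated berries ending lower.

Once accumulation has stopped, the malate stored in each berry is drawn down as ripening proceeds, and faster respiration depletes it sooner. If the rate roughly doubles per 10 °C, a 5 °C rise would speed consumption by about 40%. That is only a rough guide, and the final gap will depend on the weather and on how much malate remains in the controls. Eleven days from veraison falls within the period of rapid loss, so both groups are unlikely to have reached their minimum.

Weighing the berries lets you multiply malate per gram by mean berry mass. This separates actual consumption from dilution through growth or concentration through water loss.

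One might ask whether the fans make the fruit ripen abnormally. These are field vines in natural light, however, and the controls also receive moving air, so any effect of airflow is largely shared. Slight extra drying in the warm air would alter concentration without itself removing malate. The temperature logs will confirm the warming achieved.

The design suits the question. Average the duplicate assays and compare the before-to-after change using the six vines per treatment as replicates, expecting a larger loss per berry with heating.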